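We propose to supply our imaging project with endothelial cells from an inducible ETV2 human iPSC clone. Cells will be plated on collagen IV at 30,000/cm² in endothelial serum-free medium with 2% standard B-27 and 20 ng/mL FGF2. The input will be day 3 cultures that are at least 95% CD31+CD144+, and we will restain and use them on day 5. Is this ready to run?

Slowing growth is a common objection to these cells, but it hardly matters in a culture used after two days.

The supplement caught my eye, because ingredients meant to support growth can interfere with a forced change of cell fate. Standard B-27 contains insulin, which can lower purity during ETV2 induction by an unknown mechanism. That is one reason to induce nearly confluent cells in plain DMEM/F12 and put up with the losses.

For that problem to arise, though, the medium must be present during induction. Your cells will meet it already converted, when insulin is acceptable and purity typically rises to about 98%. Laboratories report mixed results with these media, so read your own figure from the scheduled day 5 stain. The plan is ready. Keep the B-27, since this is the stage for recovering numbers.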